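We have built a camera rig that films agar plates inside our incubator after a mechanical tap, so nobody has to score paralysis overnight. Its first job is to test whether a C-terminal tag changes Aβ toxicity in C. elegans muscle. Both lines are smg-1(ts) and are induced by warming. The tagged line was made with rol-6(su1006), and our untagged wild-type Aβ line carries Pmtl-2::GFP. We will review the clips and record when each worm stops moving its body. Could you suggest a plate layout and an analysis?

A quick comparison of these two lines could credit the tag with a delay that comes with the marker. With the same inducible Aβ construct, Rollers paralyze later than intestinal GFP animals, despite their awkward movement. Your camera records the same paralysis endpoint, so you cannot count on it to remove that bias.

1. Before filming, obtain an untagged wild-type Aβ line with rol-6(su1006) and the same smg-1 background. This reference matters more than any camera setting. Rollers without Aβ cannot substitute, because they provide no baseline for Aβ-induced paralysis.
2. Pilot each marker you intend to film. Move synchronized third-stage larvae from 16°C to 25°C and record every two hours from hour 12, so that you catch early onset in GFP animals. Check some video calls by prodding the worms.
3. Load three populations per genotype, totaling over 100 worms, and intersperse test and reference plates. Complete at least three runs.
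4. Plot the fraction not paralyzed against time and find T50, when half are paralyzed. For each run, the tag effect is T50(tagged Roller) minus T50(untagged Roller).
5. If you also film the GFP line, calculate T50(untagged Roller) minus T50(untagged GFP). Expect a positive gap, but do not use it to adjust other lines.
6. Immunoblot worms collected about 24 hours after warming. Add monomer and oligomer signals over the whole lane and normalize to loading, since a tag that lowers expression would also look protective.
7. If possible, make an independent tagged GFP line and compare it with the untagged GFP line. A true tag effect should point the same way in both pairs.

The Roller delay is known from only a few integrated strains in one laboratory, and its cause is unsettled. Step 5 shows how large it is for your lines on your rig.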